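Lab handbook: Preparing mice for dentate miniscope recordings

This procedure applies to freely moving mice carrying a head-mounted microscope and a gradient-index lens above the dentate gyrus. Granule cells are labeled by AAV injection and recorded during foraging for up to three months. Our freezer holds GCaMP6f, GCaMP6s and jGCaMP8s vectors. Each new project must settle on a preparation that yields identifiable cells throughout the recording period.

1. Take GCaMP6f by default. The slow sensors show more small events, but their strong expression in granule cells can make mice epileptic. Avoiding that outweighs the extra signal.
2. Test a dilution series for three months with lenses implanted, and adopt the weakest usable dose. Never skip this for a slow sensor, since dilution lowers risk but may also spoil imaging.
3. Repeat the pilot after changing promoter or serotype, because neither guarantees safety.
4. Record EEG, EMG and video for 24–48 hours every week in pilots and GFP controls. Seizures tend to peak at weeks 6–8, possibly earlier with implants, and then fade, so checking only at the start and end misses them.
5. Calculate 19–23 Hz power in 5-second windows every 2 seconds. Inspect excursions above 2–3 standard deviations by eye, because artifacts also cross this threshold.
6. Report affected mice and analyze them apart, since their activity may be abnormal.

These rules rest on limited evidence, so monitor GCaMP6f pilots too.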